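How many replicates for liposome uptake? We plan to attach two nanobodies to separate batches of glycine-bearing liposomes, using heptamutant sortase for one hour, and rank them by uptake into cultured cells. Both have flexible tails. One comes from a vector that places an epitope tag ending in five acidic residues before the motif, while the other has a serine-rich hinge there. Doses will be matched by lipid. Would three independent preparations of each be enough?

Best answer: Before counting replicates, notice that your two groups present the coupling enzyme with the same site in different surroundings. What adjoins a site can alter how much reacts in a fixed time, and a difference built into the substrate returns in every preparation.

The nanobody with the acidic tag may therefore end up at fewer copies per liposome. At equal lipid doses it could look like the poorer targeting agent, and more replicates would just make you surer of that ranking.

For soluble proteins, a string of acidic residues directly ahead of the sortase motif can keep ligation from finishing for hours, and a flexible tail is no protection. The mechanism isn't settled, and I am extrapolating to a membrane surface, so measure the coupling.

Since you have no native junction to preserve, put the same ten-residue glycine-serine spacer immediately before the motif in both constructs. With a 200-fold excess of triglycine at room temperature, that design goes to completion within half an hour. A lone glycine gives over 90% within four hours. Your liposomes may be slower, so try them at their working concentration, sample every 30 minutes for four hours, and quantify attached nanobody per lipid after removing free protein. Once the densities match, use three preparations to estimate the scatter and size the experiment from that.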